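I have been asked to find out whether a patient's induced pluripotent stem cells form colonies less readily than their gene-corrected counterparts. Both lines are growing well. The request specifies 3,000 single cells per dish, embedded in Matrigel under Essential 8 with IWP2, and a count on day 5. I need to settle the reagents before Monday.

My habit would be to add only Y-27632, but sparse embedded cells still die that way in albumin-free Essential 8. I could mistake seeding losses for an inability to grow. I'll therefore give both lines 1% serum albumin (100 mg per 10 mL) together with 10 µM Y-27632, keeping the IWP2. That should protect them about as well as 10% CloneR. Since the benefit hasn't held in every lab, I'll first count triplicate dishes of each line with inhibitor only, albumin only, the pair, and CloneR.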